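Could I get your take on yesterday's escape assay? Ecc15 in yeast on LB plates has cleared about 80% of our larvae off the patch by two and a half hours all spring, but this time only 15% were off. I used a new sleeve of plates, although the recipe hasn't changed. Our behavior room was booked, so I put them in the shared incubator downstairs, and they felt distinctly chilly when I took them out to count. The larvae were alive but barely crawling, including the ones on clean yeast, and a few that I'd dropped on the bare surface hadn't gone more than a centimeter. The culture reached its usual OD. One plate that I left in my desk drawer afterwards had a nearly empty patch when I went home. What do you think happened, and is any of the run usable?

The larvae were almost certainly too cold. Even those on clean yeast barely crawled, and the desk plate emptied once it warmed up. Shared fly incubators are often set to 18°C or lower, so check the setting and leave a thermometer in water on that shelf.

Exclude the run from your avoidance data, since it can't separate dislike from an inability to move. The desk plate suggests the culture and plates were fine, but its timing makes it only an observation.

Repeat at your usual temperature, prewarming the plates and paste for an hour. An insulated box in a warm room will do if yours is booked. Check that larvae crawl briskly before starting. If they do but still stay put, compare old and new plates, then try freshly streaked Ecc15.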